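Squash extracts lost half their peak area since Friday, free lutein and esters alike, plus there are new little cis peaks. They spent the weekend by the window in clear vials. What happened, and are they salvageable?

Light almost certainly did the damage, helped by warmth and oxygen. It converts all-trans carotenoids to cis isomers, which explains the new peaks, and promotes oxidation to products that barely absorb at 450 nm, which explains most of the missing area. Free and esterified lutein share the same chromophore, so both suffer alike.

The extracts aren't salvageable for quantification. Oxidation is irreversible, adding in the cis peaks will recover only a little, and a correction factor won't work because exposure varies between vials. They are still useful for locating cis isomers, and Friday's measurements stand.

Here is what I'd do next:

1. Inject a fresh or properly frozen standard. A normal response rules out an additional injector or detector problem before you use more sample.

2. Run any extract that stayed in the freezer, or re-extract retained squash. Work under dim or yellow light, with 0.1% BHT in the solvent to slow oxidation.

3. Evaporate under nitrogen at no more than about 35 °C and redissolve promptly, since dry films oxidise quickly in air.

4. Split each extract between amber vials, flush with nitrogen and cap tightly. Use -20 °C for a few days or -80 °C for longer. Clear vials wrapped in foil are fine too.

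5. Before injecting, bring the vials to room temperature in the dark and vortex, because esters can precipitate in the cold. Aim to run them within 24 hours.

6. Inject a pooled extract every ten samples. Its area should hold within about 5 to 10%, and a rising cis share gives early warning of trouble.

If there is no squash or protected extract left, you can still report which major pigments were present, noting the exposure. The esterified share may be roughly right, since both forms fell together, but label it as indicative. Reliable concentrations and native isomer ratios will need new material.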